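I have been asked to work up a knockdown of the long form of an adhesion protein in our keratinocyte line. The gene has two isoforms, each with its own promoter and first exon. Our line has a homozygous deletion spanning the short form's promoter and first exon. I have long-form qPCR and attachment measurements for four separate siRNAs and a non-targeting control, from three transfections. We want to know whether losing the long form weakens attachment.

Do I need another qPCR plate for the short form? I would if these cells made both, because an siRNA against one isoform often pushes its sibling up or down. But the deletion leaves neither allele able to produce the short transcript, so there is no ratio to skew. I will go ahead with the usual calculation, normalizing to the reference gene and non-targeting control with 2^(−ΔΔCt). Then I will compare attachment with the remaining long form, looking for agreement across effective siRNAs to guard against ordinary off-target effects.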